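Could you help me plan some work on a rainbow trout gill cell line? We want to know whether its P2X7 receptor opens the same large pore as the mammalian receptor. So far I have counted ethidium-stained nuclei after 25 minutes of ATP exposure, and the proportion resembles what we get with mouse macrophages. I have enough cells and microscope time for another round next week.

A nucleus lights up once enough ethidium has accumulated, by whatever route. Restricted entry can therefore eventually produce the same count as a large pore. Next week, give sister wells either ethidium or the larger TO-PRO-3. Include your macrophages, vehicle wells, and an antagonist checked for activity on the trout receptor. Record every few seconds throughout ATP exposure and compare when staining starts, remembering that different incubation temperatures also affect timing. Conclude in favor of the canonical pore only if both dyes show antagonist-sensitive entry. If gill cells exclude TO-PRO-3 while macrophages admit it, you have demonstrated only ethidium permeability.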